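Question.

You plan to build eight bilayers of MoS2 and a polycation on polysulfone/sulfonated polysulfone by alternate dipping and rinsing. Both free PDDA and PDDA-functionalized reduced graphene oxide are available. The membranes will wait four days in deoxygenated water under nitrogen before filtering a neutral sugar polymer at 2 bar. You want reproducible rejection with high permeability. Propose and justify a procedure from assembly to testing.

Model answer. Oxidation of MoS2 during the wait is the familiar concern, but excluding oxygen takes care of it.

The less obvious feature is that a newly assembled layer must stay attached through days of immersion. Forces that gather material onto a surface may be unable to keep it there, and the later measurement then describes a partly stripped specimen. Cultured intestinal glands, for example, can leave their dish when moved into magnesium-free buffer, probably because their adhesion depends on magnesium, and the hormone signal falls with them.

Here the hold is electrostatic, and the challenge is the storage water. Lost patches would let solute through, so rejection would be low and variable while the high flux looked like success.

Although keeping everything wet protects the pores, never-dried MoS2 coatings can peel from this support. I would therefore dry the membranes at 60 °C for 10 minutes after the final rinse, and only then store them. This probably brings film and support closer together. I would go no further, because a dehydrated support loses its permeability. I would choose the graphene-based polycation, with which drying costs about a fifth of the permeability, roughly half the loss with free PDDA. Finally, I would look for floating film and compare steady-state rejection before and after storage.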